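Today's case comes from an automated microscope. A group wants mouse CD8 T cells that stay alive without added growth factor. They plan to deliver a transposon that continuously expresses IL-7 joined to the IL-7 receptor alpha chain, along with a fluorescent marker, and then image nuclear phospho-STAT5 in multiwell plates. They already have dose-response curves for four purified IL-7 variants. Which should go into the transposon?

Most of you picked the lowest EC50. A few said it makes no difference, since a ligand on a leash will saturate its receptor anyway. Both answers concern binding, and neither tells you how long the receptor stays available to signal. Once tethered, a feeble ligand can keep cells going while a potent one leaves them looking starved. Perhaps the tight binder engages just after synthesis and sends the receptor for degradation. That mechanism is untested, and the evidence for reversal is confined to one mouse IL-2 receptor system, so this group must find out for IL-7.

First, and above all, build the whole affinity series, including selective variants that looked hopeless in solution. Bet provisionally on a weak one, though weaker is not always better.

Second, model the gap between the termini and pair every ligand with several linkers that span it. Vary composition too, because ligands can prefer different linkers.

Third, remove cytokine and image phospho-STAT5 when expression first appears and around day three, beside starved and fed controls. Score the marker-negative cells in each well, since a tethered ligand can reach its neighbors.

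Fourth, choose by what lasts. Divide the marker-positive fraction on day five of withdrawal by that on day one. Confirm ratios above one with Bcl-2 staining and dye dilution. Bright nuclei on one afternoon do not promise survival.

Fifth, diagnose failures before reaching for more affinity. A peak that fades, with Socs2 and Cish induced, suggests feedback. A signal that never rises, with transgene RNA present and those genes quiet, suggests an upstream block. Compare surface with total fusion protein, because the marker cannot tell you how much receptor is there.

Finally, check that the winner still answers to native IL-2, IL-7 and their gamma-chain relatives, and confine its expression to the intended lineage. You do not want to sustain autoreactive cells by accident.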